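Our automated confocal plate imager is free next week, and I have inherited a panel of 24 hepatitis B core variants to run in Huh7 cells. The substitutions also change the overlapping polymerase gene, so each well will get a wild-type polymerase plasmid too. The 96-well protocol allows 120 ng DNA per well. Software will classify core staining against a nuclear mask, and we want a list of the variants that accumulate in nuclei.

Core localization in these images depends partly on the polymerase supplied, because polymerase tends to hold core in the cytoplasm. Splitting the DNA equally could drop subtle variants from my list, however many cells the instrument counts.

I will keep polymerase below one-fifth of the core plasmid mass, which means below total DNA divided by six, or 20 ng. Every variant and wild type will start at 15 ng polymerase plus 105 ng core plasmid.

That limit rests on experience with one construct, so I will first test a known nuclear mutant with 0, 4, 8 and 15 ng, holding core constant and filling with empty vector. If nuclear signal falls with dose, I will go lower.

Wild type needs its own dose and time series, since it can be nuclear early or at low expression. Each plate then gets wild type matched for dose, timing and antibody. I will score about 500 positive cells per variant in each of three runs, include polymerase-free wells, and check hits by fractionation and by blotting for comparable expression.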